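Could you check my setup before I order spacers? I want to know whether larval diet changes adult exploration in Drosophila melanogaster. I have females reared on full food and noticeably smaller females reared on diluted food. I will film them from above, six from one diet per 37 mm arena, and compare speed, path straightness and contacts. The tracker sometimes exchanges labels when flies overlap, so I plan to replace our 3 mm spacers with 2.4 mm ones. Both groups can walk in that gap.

Keep the 3 mm spacers for both diets. A lid can leave room to walk and still make paths less straight and reduce the number of partners a fly meets. Your larger females will probably have their locomotion altered more, so confinement could pass for a diet effect. You have no evidence that 2.4 mm is harmless.

The exchanged labels cost you little, because every fly in an arena had the same diet. Average each metric over the six flies and count each video as one observation. Correct a few videos by hand to confirm that those averages barely move.

Next, plot occupancy against distance from the wall and put a boundary where the wall peak ends, roughly 3 mm in. Report edge and centre separately, since pooling can bury a central change.

Even 3 mm is not proven free of confinement. If your well-fed females are unusually large, film independent groups from both diets at 3 mm and a greater height, and check whether straightness or central movement shifts.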